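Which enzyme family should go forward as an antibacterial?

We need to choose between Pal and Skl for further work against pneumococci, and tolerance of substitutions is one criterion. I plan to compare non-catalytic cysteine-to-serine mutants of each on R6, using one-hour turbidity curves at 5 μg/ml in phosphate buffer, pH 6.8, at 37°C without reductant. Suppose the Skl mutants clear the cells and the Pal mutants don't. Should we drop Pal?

Extend the recording to three hours, with enzyme-free cells alongside to show spontaneous clearing. An hour suffices for these Skl mutants, but without reductant the Pal mutants lag for an hour or more before lysing rapidly. Your cutoff would mistake that delay for lost activity.

Fit completed curves to a Boltzmann sigmoid and report lag and maximal rate separately. For an antibacterial, also count viable cells against time-matched controls. At least one Pal mutant kills about as well as wild type by three hours, despite starting much later. Choose using both speed and killing.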